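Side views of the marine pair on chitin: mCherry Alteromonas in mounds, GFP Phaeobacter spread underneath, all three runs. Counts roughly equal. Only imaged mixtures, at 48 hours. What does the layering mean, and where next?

Most likely Phaeobacter holds the surface, being a strong coloniser, while Alteromonas builds mounds above it. The layering is reproducible, but doesn't yet show an interaction, since each might grow that way alone.

Next I'd image each alone beside the mixture at about 6, 12, 24 and 48 hours, keeping each strain's inoculum constant and taking counts. Unchanged shapes would suggest independent habits, while mounds only in the mixture would point to an interaction. The early images will show who settles first.

A reporter construct can itself make an isolate clump, though yours may be fine. Compare each with its unlabelled parent using the same far-red stain, and change that strain's reporter if their shapes differ.

Include chitin as the sole carbon source and a no-chitin control. If one grows only with its partner, test it on the partner's filtered spent medium for cross-feeding. Image bare chitin too, because its autofluorescence can pass for a green bottom layer.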